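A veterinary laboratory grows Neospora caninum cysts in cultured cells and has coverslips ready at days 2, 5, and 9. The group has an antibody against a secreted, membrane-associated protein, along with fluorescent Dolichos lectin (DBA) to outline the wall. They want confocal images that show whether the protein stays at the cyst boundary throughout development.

Most people would stain every age identically, with saponin in all buffers. But consider what produces a bright rim:

Signal ≈ protein present × fraction retained × fraction accessible.

Identical staining compares protein fairly only if retention and access stay constant. In Toxoplasma, both change with age. Continuous 0.01% saponin can strip the membrane protein GRA5 from mature cysts, mimicking relocation, while brief exposure leaves young walls unstained by DBA. Each fraction therefore needs its own treatment.

Fix parallel coverslips at every age in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. To favor retention, give one 0.01% saponin for 10 minutes, wash, and omit detergent from every later buffer. To favor access, block two others for 30 minutes with 0.01% saponin or 0.2% Triton X-100, keeping each detergent throughout staining.

Find cysts by transmitted light and a bradyzoite marker, then calculate rim-positive cysts divided by cysts imaged. A rim that survives only the pulse points to extraction by the other treatments. Neospora may behave differently, so pilot days 2 and 9 first.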